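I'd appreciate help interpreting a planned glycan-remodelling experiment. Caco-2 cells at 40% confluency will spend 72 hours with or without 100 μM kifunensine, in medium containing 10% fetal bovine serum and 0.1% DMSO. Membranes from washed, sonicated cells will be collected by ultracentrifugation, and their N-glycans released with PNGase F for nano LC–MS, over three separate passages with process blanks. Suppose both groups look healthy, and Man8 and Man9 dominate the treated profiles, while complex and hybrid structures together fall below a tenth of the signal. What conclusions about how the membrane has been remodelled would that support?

The readout reports the relative abundance of N-glycans released from the membrane pellet, without identifying their carrier proteins. Kifunensine inhibits class I α-mannosidases, stopping processing at Man9 and Man8, so the profile matches its mechanism. Three days of growth allows extensive replacement of older glycoproteins.

A change in the membrane's proteins could in principle shift the profile too. To explain this result, however, it would have to replace most carriers of complex glycans with proteins that normally bear Man8 and Man9. That is implausible in healthy-looking cultures, especially when the direct enzyme block already predicts the outcome. Kifunensine leaves glycan attachment and calnexin-assisted folding intact, and most glycoproteins still traffic. Individual proteins may change in abundance, but that would not overturn the reading.

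The pellet also contains ER and Golgi membranes, which are naturally rich in high-mannose glycans. These are present in the controls as well. If the inhibitor had done nothing, both groups would show that same background alongside substantial complex and hybrid signal. Adsorbed serum glycoproteins would mainly add complex glycans, slightly understating the conversion, and their contribution is bounded by the remainder of under a tenth.

Given the usual mixed profile in the controls, the result supports extensive remodelling of membrane N-glycans to Man8 and Man9 through mannosidase I inhibition, most likely on a broadly similar set of proteins. Since mature complex glycans reside largely at the surface and in compartments exchanging with it, the surface very probably shares the change, although its exact high-mannose fraction would need a surface-selective measurement. The conclusion concerns N-glycan proportions and does not extend to absolute amounts, individual proteins, O-glycans or glycolipids.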